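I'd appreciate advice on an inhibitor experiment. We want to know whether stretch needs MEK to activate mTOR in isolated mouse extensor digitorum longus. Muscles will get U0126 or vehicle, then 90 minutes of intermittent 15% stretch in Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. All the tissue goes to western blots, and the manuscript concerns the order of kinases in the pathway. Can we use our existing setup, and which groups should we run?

Yes, your setup is suitable. I would move you to high-glucose DMEM if you were measuring new protein, because your buffer can mask a stretch-induced rise in translation even as the kinases respond. Your measurements and claims concern signaling alone, and supplemented Krebs-Henseleit serves that purpose.

Run four groups: resting and stretched with vehicle, and resting and stretched with U0126. Mount at about 13.5 mN passive tension, allow 30 minutes of preincubation, and renew the warm, gassed buffer and drug every 30 minutes.

Judge the stretched U0126 muscles against the resting U0126 muscles. Blocking MEK can lower baseline p70S6K phosphorylation while leaving the stretch response intact, so comparing only the two stretched groups could suggest a block that isn't there. Probe phospho-ERK to confirm that the drug worked.

For mTOR, read p70S6K Thr389 and 4E-BP1 Ser64, and include additional muscles to show that 150 nM rapamycin eliminates their responses. Avoid relying on phospho-S6, which still responds under rapamycin. Finally, show total 4E-BP1 separately, as a drop would inflate your ratio.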